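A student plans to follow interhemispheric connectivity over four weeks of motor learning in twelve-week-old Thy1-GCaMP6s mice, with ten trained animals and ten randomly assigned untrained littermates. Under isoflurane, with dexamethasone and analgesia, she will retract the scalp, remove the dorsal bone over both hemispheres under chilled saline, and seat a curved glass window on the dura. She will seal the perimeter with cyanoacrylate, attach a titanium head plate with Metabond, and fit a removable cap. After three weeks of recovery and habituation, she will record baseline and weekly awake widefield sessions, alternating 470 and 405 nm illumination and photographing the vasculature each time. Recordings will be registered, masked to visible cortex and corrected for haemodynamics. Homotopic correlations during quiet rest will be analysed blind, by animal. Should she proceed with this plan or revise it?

The cortex faces its greatest stress on the day of surgery, when bone is lifted from above the superior sagittal sinus. Bleeding, drill heat or swelling could injure the tissue whose connectivity matters. However, chilled saline limits heating, dexamethasone limits oedema, the dura stays in place, and curved glass avoids much of the compression a flat window would impose. This is demanding surgery, but the plan suits the anatomy.

Over the following weeks, the brain lies beneath a sealed, protected window. Three weeks should allow drug effects and most acute inflammation to subside before baseline. Dural thickening or bone regrowth could gradually obscure the edges and mimic declining connectivity, but the vascular photographs would reveal this, and registration and masking restrict analysis to visible cortex. Untrained littermates undergo the same healing, so residual drift is unlikely to masquerade as learning.

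During recording, a newly restrained mouse would struggle and become aroused, driving both hemispheres together. Habituation and restriction to quiet rest reduce that risk, and also avoid directly comparing task movements between groups. Blood volume fluctuates symmetrically too, which could inflate homotopic correlations. The 405 nm frames provide a nearly calcium-independent reference for correcting this. The correction is imperfect because haemoglobin absorbs differently at the two wavelengths, but strong GCaMP6s signals make the remainder unlikely to dominate.

The neurons themselves should remain in a comparable state throughout. Transgenic expression in adults avoids the progressive overexpression associated with viral delivery, and weekly illumination at ordinary widefield intensities should cause little bleaching or damage. GCaMP6s blurs fast events, but it follows the slow fluctuations on which resting correlations depend.

She should proceed as planned. The main remaining risk is losing some animals to surgical bleeding or clouded windows, which would be visible rather than silently misleading. It is reasonably likely that the cortex will be healthy and stable when measured, and none of these concerns is strong enough to justify revising the design.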